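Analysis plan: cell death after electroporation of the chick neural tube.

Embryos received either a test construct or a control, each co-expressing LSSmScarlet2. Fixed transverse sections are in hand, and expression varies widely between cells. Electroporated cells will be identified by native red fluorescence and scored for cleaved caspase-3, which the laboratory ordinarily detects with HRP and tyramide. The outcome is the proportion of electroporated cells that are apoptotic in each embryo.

The hydrogen peroxide block will be omitted wherever native fluorescence is to be read afterwards. As little as 0.3% for 15 minutes at room temperature can extinguish LSSmScarlet2, whatever its stability in other chemicals. Even incomplete loss would restrict the outcome to cells expressing the most construct.

Cleaved caspase-3 will instead be detected with a far-red dye-labelled secondary. If sensitivity is inadequate, tyramide will be piloted without the block, with a section lacking HRP conjugate to show endogenous activity. Development will be brief, because the effect of the buffer's roughly 0.0015–0.003% peroxide is unknown. If blocking cannot be avoided, red cells will be imaged beforehand and mapped onto the stained images by registration.

Because the loss in fixed embryonic tissue is uncertain, scoring will wait for a validation run. Matched cells will be imaged at fixed settings before and after the full protocol, beside a section held in buffer. We will report retention as (final intensity − final background)/(initial intensity − initial background) and accept the protocol only if weakly expressing cells remain countable.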